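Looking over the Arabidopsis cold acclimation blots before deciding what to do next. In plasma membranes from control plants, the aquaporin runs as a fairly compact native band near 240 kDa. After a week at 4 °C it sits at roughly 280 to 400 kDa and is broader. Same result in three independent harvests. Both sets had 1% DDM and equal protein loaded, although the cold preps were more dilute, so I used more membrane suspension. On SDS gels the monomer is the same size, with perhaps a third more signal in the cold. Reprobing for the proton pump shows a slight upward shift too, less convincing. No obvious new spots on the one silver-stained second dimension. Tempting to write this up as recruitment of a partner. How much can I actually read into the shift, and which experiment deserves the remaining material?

I can claim a reproducible mobility change, but not yet a partner. My best bet is a different lipid and detergent shell around the same tetramer. Cold acclimation changes plasma membrane lipids, and equal protein in 1% DDM doesn't ensure equal detergent per lipid. The broadening and possible pump shift both fit, and the extra suspension also brought more buffer. Altered self-association or a partner comes next, and one silver stain excludes neither.

The material should go on a detergent titration. I'll pellet both preparations, resuspend them in identical buffer, and solubilise 5 to 10 µg portions at 0.5 mg/ml in 0.5, 1 and 2% DDM, scaling the G-250 accordingly. I'll run these beside the original conditions and probe for both proteins. If there's enough, I'll add a control sample spiked with lipid extracted from cold membranes.

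If the bands converge and the pump follows, solubilisation is the likely explanation. More detergent could also strip a weak partner, so reproducing the shift with lipid alone would be the stronger evidence.

If a discrete larger aquaporin band persists while the pump normalises, I'll use the remainder for crosslinking, immunoprecipitation and mass spectrometry against controls. Meanwhile, the extra third of monomer signal is a separate observation that needs normalising to total protein.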